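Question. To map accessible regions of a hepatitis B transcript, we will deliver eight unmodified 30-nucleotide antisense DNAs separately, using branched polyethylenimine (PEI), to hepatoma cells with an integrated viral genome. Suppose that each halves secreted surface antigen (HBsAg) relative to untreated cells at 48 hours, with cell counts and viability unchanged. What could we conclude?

Model answer. Toxicity is the obvious worry, but normal counts and viability set it aside. More important, each treatment is compared only with receiving nothing, which merges its specific action with whatever any similar material would do. Yeasts, for example, raise electrical resistance across gut cell layers whether harmless or pathogenic, possibly by settling on them, so a rise shows no special talent for sealing the barrier.

The shared material here is short DNA bound to PEI, which can itself reduce HBsAg by 50–60%, leaving e antigen unaffected. We might label eight regions accessible when none is.

No map can be drawn until each oligo is compared with a non-targeting 30-mer of identical chemistry, strandedness, dose and PEI ratio. Separate ingredients and plasmid complexes cannot supply that baseline. Accept a site only if its oligo lowers the transcript against this control and also works in another carrier.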